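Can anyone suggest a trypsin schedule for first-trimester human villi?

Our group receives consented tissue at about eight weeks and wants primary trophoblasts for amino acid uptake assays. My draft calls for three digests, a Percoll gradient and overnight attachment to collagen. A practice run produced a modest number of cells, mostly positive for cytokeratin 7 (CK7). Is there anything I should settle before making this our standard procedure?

Find out what comes off after digest three. In early rhesus villi, the fourth through eighth digests can supply most of the good trophoblasts, and the stroma one might fear is scarce after Percoll and attachment. The first three can instead be dominated by unidentified cells expressing both CK7 and vimentin. Support for this is limited, and human tissue needs its own pilot.

Working at 37 °C, try 10 stationary minutes in 0.1% trypsin, another 10 in 0.2%, and then six 30-minute incubations in 0.2% with agitation. Bring every harvest to 10% serum and carry all eight separately through filtration, Percoll and plating.

The next day, label CK7, vimentin and nuclei together. Subtract double-positive cells from the CK7 count, divide by total nuclei, and multiply by 100. CK7 alone can make a poor fraction look excellent.

Keep the rounds that reach 90% with good yield and attachment, checking recovery after thawing if you will freeze them. End the schedule where yield drops or vimentin-only cells begin to climb.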